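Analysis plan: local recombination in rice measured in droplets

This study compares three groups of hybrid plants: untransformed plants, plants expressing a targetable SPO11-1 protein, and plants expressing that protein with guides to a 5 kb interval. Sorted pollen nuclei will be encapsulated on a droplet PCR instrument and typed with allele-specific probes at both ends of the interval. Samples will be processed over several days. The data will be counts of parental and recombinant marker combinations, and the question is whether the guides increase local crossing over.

Pollen typing produces false recombinants at rates that can match true crossovers over short intervals, whether partitions are droplets or chambers. Direct ratios therefore understate changes.

**Background.** Each day's run will include all groups and pooled pollen from both parents, whose recombinant fraction defines the error rate B. Loading will be optimized for droplets, and poorly discriminating probes will be replaced.

**Eligibility.** Lines must carry intron-containing genomic SPO11-1 fused to dCas9. The construct must remain intact in anthers and rescue spo11-1 null sterility relative to dCas9 alone. We exclude cDNA fusions because they can lack this function in rice.

**Estimation.** With T and C denoting recombinant fractions in guided and untransformed hybrids, we will report T/C and F = (T − B)/(C − B). The guide-free group will be treated likewise. Intervals will come from resampling all three counts. If C − B is indistinguishable from zero, F will be declared unresolved.

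**Confirmation.** Because evidence is limited and conflicts between laboratories, any increase must recur in heterozygous progeny, and F2 genotypes will be used to check the baseline.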